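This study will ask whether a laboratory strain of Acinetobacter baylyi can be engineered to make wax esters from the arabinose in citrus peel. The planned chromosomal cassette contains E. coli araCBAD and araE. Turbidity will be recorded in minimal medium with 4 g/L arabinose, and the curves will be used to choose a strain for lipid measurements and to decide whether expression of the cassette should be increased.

The primary analysis will compare the planned cassette with one lacking araE and its promoter. In Pseudomonas taiwanensis carrying XylE and a xylose isomerase pathway, araE causes long lags on arabinose that are uneven across clones, presumably because induction yields too much AraE. This occurs even with one copy under the native promoter, and araCBAD alone eliminates the long lag. Outcomes differ among laboratories, and the effect may not carry over to Acinetobacter, so it will be tested here.

1. At least two independent, verified clones per design will be precultured without arabinose, washed and inoculated at equal density. They will be grown side by side on 4 g/L arabinose for up to one week, with the parent as a control.
2. Lag and exponential growth rate will be estimated separately and reported for every clone. Rate or final turbidity alone could make a badly delayed culture look successful. Cultures that never start will be recorded as having a lag longer than the run.
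3. Growth on the preculture substrate will serve only as a viability check, since it can miss a defect specific to arabinose.
4. Late cultures will be streaked out and their colonies retested, as mutants can take over within one batch. Fast growers from independent cultures will be sequenced, and candidate changes rebuilt in the unevolved parent.
5. Long, scattered lags confined to the araE clones will count against the transporter. Poor growth of both designs will prompt enzyme assays, because insufficient catabolic activity also causes failure.
6. Expression will not be raised before this comparison is complete. If uptake is shown to limit growth, a range of low transporter levels will be explored as a possible remedy.

Provided it grows adequately, the araCBAD strain will proceed to wax ester measurements, and an araE strain will replace it only if its clones consistently perform better.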